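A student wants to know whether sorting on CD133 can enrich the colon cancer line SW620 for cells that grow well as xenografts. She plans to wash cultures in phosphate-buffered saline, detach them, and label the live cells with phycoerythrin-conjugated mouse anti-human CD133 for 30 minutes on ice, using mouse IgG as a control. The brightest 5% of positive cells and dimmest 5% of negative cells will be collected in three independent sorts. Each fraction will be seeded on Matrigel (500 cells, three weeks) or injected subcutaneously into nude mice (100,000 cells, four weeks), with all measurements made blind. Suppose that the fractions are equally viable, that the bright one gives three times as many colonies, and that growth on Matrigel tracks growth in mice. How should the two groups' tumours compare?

The fractions are equally viable and are seeded in equal numbers, so the threefold difference in colonies means that bright cells are more often able to establish sustained growth. Since growth on Matrigel tracks growth in mice, an injection of 100,000 bright cells should contain more productive founders than an injection of 100,000 dim cells. Independent sorts and blind measurement make a sorting accident or observer bias an unlikely source of the difference.

One might wonder whether the dim cells really lack CD133. The antibody detects only an accessible epitope on the surface of a live cell, so a cell could appear negative while holding the protein internally or making a splice variant that is not recognised. That would matter if the student were claiming that CD133 protein is needed for tumour growth. Her question, however, is whether sorting on this stain enriches for cells that grow well. Even if every dim cell contained hidden CD133, the same cells would land in the same tubes, and those tubes would still differ threefold in colony formation. The prediction is unaffected.

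The size of the difference in mice need not match the colony ratio, because tumour volume also depends on the lag before engraftment, the growth rate and the blood supply. The dim fraction does form some colonies, and 100,000 cells is a substantial dose of a tumorigenic line such as SW620, so that group will probably develop tumours too.

The CD133-bright cells should give tumours that become palpable earlier and are clearly larger on average at four weeks, showing that the sort enriches for cells that grow well as xenografts.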